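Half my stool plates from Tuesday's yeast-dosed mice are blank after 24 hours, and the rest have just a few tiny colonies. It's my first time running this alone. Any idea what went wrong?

Most likely nothing went wrong, and you've just looked too early. Yeast from stool often need 48 to 72 hours, and tiny colonies at 24 fit that. Put the plates back, check that the incubator is at your protocol's temperature (usually 30°C), and count on days two and three. Meanwhile, look at one colony in a wet mount, since budding cells will distinguish yeast from bacteria.

If they're still sparse at 72 hours, the next suspect is overdilution. Plate 100 µL each of neat, 1:10 and 1:100 homogenate, mixing just before pipetting because yeast settle. Refrigerated leftovers will do for a rough check.

After that, consider sampling time. Saccharomyces often clears from conventional mice within a few days, and many Candida strains colonize poorly without antibiotics. Pellets collected about six and 24 hours after gavage will show whether it passed through alive. If yours is Candida glabrata, untreated mice may clear it or carry so little that even neat plates give only a few colonies. This varies between labs, so keep plating neat samples and track how many mice stay positive.

Finally, the plates or dose could be at fault. Streak your stock on the same batch of agar and on plain YPD today. Growth only on YPD means you should remake the plates, checking the antibiotics. If both grow, suspect a weak or settled dose and use a fresh culture, mixed before each gavage. Next time, plate dilutions of the leftover dose alongside the stool, which checks viability and shows when colonies should appear.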